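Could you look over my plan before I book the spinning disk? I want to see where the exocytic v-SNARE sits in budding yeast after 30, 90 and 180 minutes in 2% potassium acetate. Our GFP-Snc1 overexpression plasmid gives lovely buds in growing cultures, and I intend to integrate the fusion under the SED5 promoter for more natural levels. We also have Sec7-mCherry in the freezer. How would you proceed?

Make Snc2 your main reporter, with a single N-terminal GFP at its own locus under the SED5 promoter. Those lovely buds owe much to overexpression. At lower levels in acetate, Snc1 loses its foci in nearly all cells, and doubling the GFP will not restore them. Snc2 remains bright on a few enlarged puncta. Build the Snc1 version as a comparison, since this difference may vary with background.

Next, label the trans-Golgi network with Drs2-3xmCherry, tagged at the C-terminus. Starvation releases some peripheral Golgi proteins, so Sec7 would need validating, whereas Drs2 is embedded in the membrane.

Before starving anything, look for four to six red puncta and mostly internal Snc2, with some at large-bud necks. Keep your three time points, and expect the red signal to condense into one to three foci.

At each point, record how many cells have foci in each color. Then verify that Snc2 and Drs2 coincide, which is so far inferred from their shared overlap with Tlg2. Collect whole-cell stacks roughly ten seconds apart, because overlap shifts over time.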